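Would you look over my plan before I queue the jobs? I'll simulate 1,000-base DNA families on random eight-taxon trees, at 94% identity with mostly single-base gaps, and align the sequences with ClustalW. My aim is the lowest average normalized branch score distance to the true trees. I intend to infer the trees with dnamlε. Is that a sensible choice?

Yes, it is. ClustalW's errors cancel dnamlε's advantage at this identity when success means recovering the branching order alone, and for that goal I would treat gaps as missing. Your score also includes relative branch lengths, and there the advantage survives automatic alignment. Expect roughly a tenth less error than with gaps as missing. Longer gaps would change my advice, but yours are mostly single bases. Align the families with ClustalW, run dnamlε, and average the normalized distances to the generating trees, just as you planned.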